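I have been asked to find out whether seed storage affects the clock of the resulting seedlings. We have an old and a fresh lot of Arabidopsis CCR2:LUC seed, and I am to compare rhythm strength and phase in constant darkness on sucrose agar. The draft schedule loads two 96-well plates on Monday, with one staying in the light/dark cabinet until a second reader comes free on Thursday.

That wait could masquerade as a storage effect. Extra light/dark cycles in the wells can progressively increase damping and failed fits, and delay phase by about an hour each over the first few days. I will stagger sowing, entrain on growth plates, and put both lots on each plate just before its starting dusk. Averaging only fitted seedlings would hide the weakest rhythms, so I will report the percentage of failures and calculate mean relative amplitude error (RAE) as (sum of fitted RAEs + number of failures) / total seedlings. Higher means weaker.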